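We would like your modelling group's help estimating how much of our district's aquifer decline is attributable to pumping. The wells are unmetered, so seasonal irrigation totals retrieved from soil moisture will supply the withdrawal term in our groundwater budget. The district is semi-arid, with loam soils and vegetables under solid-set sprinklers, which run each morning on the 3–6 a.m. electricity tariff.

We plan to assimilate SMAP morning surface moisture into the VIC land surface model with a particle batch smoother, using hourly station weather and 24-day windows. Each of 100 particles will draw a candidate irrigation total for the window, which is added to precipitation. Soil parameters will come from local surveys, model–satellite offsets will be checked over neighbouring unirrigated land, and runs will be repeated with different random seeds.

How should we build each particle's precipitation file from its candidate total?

Your sprinklers stop at about the time SMAP passes overhead, near 6 a.m. local solar time, so the satellite sees the topsoil close to its daily wettest. If I spread a candidate total over all hours, much of that water would evaporate or move below the top few centimetres before the overpass. The smoother would probably compensate by favouring larger totals, overstating pumping, though results on this effect differ between research groups. Occasional large doses would create a different mismatch, and new random seeds would reveal neither. Since you know the schedule, I would use it.

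I next wonder whether sprinkler water can fairly be treated as rain. VIC will catch some on the canopy, but overhead sprinklers really do wet leaves, so that is appropriate. Drift and droplet evaporation should be modest before dawn, and I see no reason for a large correction there.

The water left on leaves concerns me more for the observation. At overpass, SMAP may be looking through a dripping crop at a briefly soaked surface, which could bias the retrieval. Your unirrigated comparison cannot reveal this, because that land is not sprayed. I am unsure of the size or even the direction of the error, whereas I am confident about the timing.

Some water will also drain below the roots and may eventually return to the aquifer. It still had to be pumped, so it belongs in the precipitation file, with any return counted as recharge in your budget.

I would therefore divide each candidate total into 72 equal parts and add one to each of the three hourly steps between 3 and 6 a.m. on all 24 days, on top of the station rainfall. A total of 144 mm becomes 2 mm in each of those hours, with all other hours unchanged. Run VIC hourly and compare its surface moisture with SMAP at the actual overpass time. As precautions, put the tariff, weather and satellite times on one clock, including any daylight saving, and check the morning retrievals against a few shallow probes in irrigated fields, allowing for their share of the footprint, before treating the totals as withdrawals.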